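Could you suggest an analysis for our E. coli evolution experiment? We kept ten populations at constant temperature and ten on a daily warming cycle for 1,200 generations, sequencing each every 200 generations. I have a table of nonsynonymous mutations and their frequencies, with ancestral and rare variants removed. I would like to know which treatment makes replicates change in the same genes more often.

Run the comparison twice, first with every mutation and then with only those detected at two or more time points in the same population. Apply that rule before collapsing to genes. Each time, average J = |A∩B| / |A∪B| over replicate pairs and test the treatment difference by shuffling population labels.

Private, one-off detections swell the union, making whichever treatment has more look less parallel, even after a frequency cutoff or chance correction. They probably explain a difference that collapses when the less similar treatment sheds more genes. Show both results, and judge lasting parallelism from the repeatedly detected mutations.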